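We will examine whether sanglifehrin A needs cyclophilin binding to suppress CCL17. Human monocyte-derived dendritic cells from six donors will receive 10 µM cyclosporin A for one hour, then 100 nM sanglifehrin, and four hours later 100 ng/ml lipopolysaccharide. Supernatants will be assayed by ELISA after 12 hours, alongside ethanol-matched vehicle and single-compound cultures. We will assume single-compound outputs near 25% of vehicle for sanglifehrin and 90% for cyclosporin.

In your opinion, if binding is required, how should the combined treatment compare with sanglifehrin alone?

I picture the dendritic cell during its first hour: cyclosporin crosses the membrane and, at 10 µM, fills most of its cyclophilin. Sanglifehrin then arrives to find those sites occupied. Nothing is washed out, so the competitor remains through the four-hour wait, the lipopolysaccharide stimulus and the 12 hours of secretion.

The cell also has its calcineurin inhibited throughout, so I wonder whether cyclosporin could itself suppress CCL17 and hide a rescue. To do that, it would need to pull output down towards 25%. Alone, over the same exposure, it leaves 90%, so the cell remains responsive and the ceiling drops only slightly.

Could sanglifehrin take the sites back? It binds cyclophilin A more tightly, and there are hours for exchange, so arriving first gives cyclosporin no lasting protection. The hundredfold excess is what counts. If sanglifehrin's affinity advantage is roughly ten- to fiftyfold and cell entry is comparable, it would hold roughly a tenth to a third of the sites, instead of most of them. That could leave some suppression, but abolishing the rescue would require a much larger advantage or an effect that saturates at low occupancy.

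If binding is required, I expect the combination to give clearly more CCL17 than sanglifehrin alone, rising from 25% towards the cyclosporin-only level of 90%, though possibly stopping short. If the drugs act independently, I expect about 0.25 × 0.90, or 23% of vehicle. I would therefore judge rescue against each donor's cyclosporin-only culture and count a substantial partial reversal as support.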